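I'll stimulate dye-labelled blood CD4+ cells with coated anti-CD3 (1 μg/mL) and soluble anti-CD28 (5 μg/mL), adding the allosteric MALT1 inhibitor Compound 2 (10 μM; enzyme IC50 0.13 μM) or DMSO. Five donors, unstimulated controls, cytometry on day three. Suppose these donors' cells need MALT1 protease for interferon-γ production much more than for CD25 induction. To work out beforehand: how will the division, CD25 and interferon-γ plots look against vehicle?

I'll start with what each plot measures. Dye dilution records divisions, CD25 staining records surface receptor, and intracellular interferon-γ records cytokine accumulated during a secretion block, so I need brefeldin A for the last few hours. If the inhibitor did nothing, all three would overlay vehicle. At about 77 times the enzyme IC50, I expect substantial inhibition even allowing for serum binding and lower cellular potency.

Blocking the protease leaves MALT1's scaffold function, and thus much of the initial NF-κB activation, intact. What is lost is cleavage of negative regulators such as Regnase-1, Roquin and RelB, which supports cytokine output, including IL-2. Cells can therefore look activated while making little cytokine. Division should suffer somewhat from reduced IL-2, although strong CD28 costimulation may cushion that.

Could three days at 10 μM simply kill the cells and mimic this? Death would lower cell yield and secreted cytokine, but I'm measuring individual cells and can gate on viability. To explain the pattern, toxicity would have to remove cytokine producers preferentially while leaving CD25-bright, dividing cells. That is possible, but less likely than the stated pathway dependence, and nothing here suggests toxicity. Live counts, including unstimulated cells given compound, would reveal a loss that large.

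Against vehicle, I therefore expect interferon-γ to show the clearest fall, with fewer positive cells and dimmer staining among them, including within matched division peaks. CD25 should stay well above unstimulated levels, with most cells still positive and perhaps a modest drop in intensity. The dye plot should still show division, probably with a larger undivided peak and fewer cells in later generations, though the supposition doesn't fix the size of that shift. Unstimulated cells should remain undivided, mostly CD25-low and essentially negative for interferon-γ.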